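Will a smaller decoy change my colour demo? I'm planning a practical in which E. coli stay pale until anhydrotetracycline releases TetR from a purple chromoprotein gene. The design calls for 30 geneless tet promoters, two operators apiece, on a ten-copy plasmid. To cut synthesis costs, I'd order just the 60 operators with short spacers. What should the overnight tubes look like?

Best answer: You are keeping the number of sites while changing their setting, and how much protein DNA holds can depend on both. Promoters can fire with nothing downstream, which may disturb proteins bound there, although that explanation isn't established. Your cheaper insert removes those promoters, so don't count on the same colours. The uninduced tube may turn purple enough that students think they contaminated it with inducer.

For TetR, stripped-down operators are the stronger decoy, site for site. Expect more background colour, a response at lower doses and less contrast between off and on.

There is no standard exchange rate, so try 10, 20 and 40 operators before the class, with varied 10–30 bp spacers and a terminator after the array. Run them beside the empty backbone, add extra dilutions at the low end, and pick the shortest that responds at your doses while leaving the uninduced tube pale.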